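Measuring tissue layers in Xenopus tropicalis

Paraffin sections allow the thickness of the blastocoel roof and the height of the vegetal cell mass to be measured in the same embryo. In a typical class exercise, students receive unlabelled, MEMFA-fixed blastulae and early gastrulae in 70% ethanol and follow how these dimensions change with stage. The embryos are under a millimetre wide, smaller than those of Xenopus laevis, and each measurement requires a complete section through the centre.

Yolk content matters in choosing a clearing time, and diameter alone misleads. Despite the general rule that prolonged xylene embrittles tissue, yolk-laden early Xenopus embryos reportedly section better after overnight exposure, possibly because solvents move slowly through yolk. Dehydrate for one hour in absolute ethanol and one in absolute isopropanol, **clear in pure xylene for 12–16 hours**, and infiltrate with wax for one hour at 65°C. This range rests on limited, qualitative experience, so confirm it for your species by cutting spares and checking that the yolk and roof remain whole.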